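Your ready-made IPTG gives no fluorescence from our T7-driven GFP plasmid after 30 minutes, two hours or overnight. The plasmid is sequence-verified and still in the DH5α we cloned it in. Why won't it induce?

DH5α has no T7 RNA polymerase, so IPTG can't induce your T7 promoter in that strain. The IPTG is probably fine.

1. Transform the plasmid into BL21(DE3) or another DE3 strain, which makes the polymerase in response to IPTG. Plain BL21 won't work.
2. Grow a fresh colony in LB with antibiotic at 37°C to an OD600 of about 0.5.
3. Split the culture and add 0.5 mM IPTG to half, shaking well because GFP needs oxygen to mature.
4. Compare fluorescence after three to four hours. Pellets often look green under blue light, and some uninduced signal is normal.

If the signal is weak, try 0.1 mM IPTG overnight at 18 to 25°C to improve folding. Keep the DH5α stock for plasmid preps.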